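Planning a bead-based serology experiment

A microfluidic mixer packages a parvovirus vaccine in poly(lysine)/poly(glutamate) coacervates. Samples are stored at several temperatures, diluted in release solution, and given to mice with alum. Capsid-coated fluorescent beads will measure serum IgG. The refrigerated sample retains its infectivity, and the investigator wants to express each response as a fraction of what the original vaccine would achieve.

The customary choice is to let the refrigerated sample represent the original vaccine, but that baseline is probably already depressed. Coacervate-derived virus on alum is expected to induce less IgG despite full infectivity and no heating. Residual polypeptides are likelier to obstruct than to boost the response, perhaps through epitope masking or competition for alum. Add a never-encapsulated group at identical antigen and alum doses, read serial serum dilutions, and divide every geometric mean titer by that group's value. Because evidence remains scant, use the refrigerated group's ratio to estimate your own processing loss.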